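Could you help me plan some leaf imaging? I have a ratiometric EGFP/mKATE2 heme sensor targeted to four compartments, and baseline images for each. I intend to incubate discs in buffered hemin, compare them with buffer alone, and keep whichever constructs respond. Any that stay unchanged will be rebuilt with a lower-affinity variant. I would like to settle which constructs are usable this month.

A quick verdict of "saturated" could condemn working constructs. Without surfactant, bath-applied hemin may not register even in the cytosol, presumably because leaves absorb it poorly.

Base your decision on two 24-hour treatments. The heme precursor 5-aminolevulinic acid (0.5–2 mM, in darkness) should decrease EGFP/mKATE2 against mock, while the synthesis inhibitor gabaculine (125–500 µM) should increase it. Judge the cytosolic, plastid and mitochondrial constructs this way, but expect little from nuclei. Because reports conflict, keep a parallel hemin group to learn how your own leaves behave.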